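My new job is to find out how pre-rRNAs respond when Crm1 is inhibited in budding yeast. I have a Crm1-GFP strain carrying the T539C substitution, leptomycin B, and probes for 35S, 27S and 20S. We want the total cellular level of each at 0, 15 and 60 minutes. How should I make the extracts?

The obvious objection is that budding yeast resists leptomycin, but T539C makes this strain sensitive.

I pause instead over breaking the cells, because extraction can undo fragile contacts and make bound material seem scarce. In Crm1 pulldowns, the Tris/acetate/magnesium/Triton buffer that suits assembly factors can leave all three of these RNAs at background, whereas phosphate/NaCl with EDTA, fluoride, vanadate and NP-40 recovers them.

For that to mislead me, an RNA would have to reach my gel by staying attached to Crm1. Total levels involve no capture, so there is no contact to preserve. Stripping off every protein is actually my aim.

Ordinary hot acid phenol extraction will do. I will freeze pellets from treated and solvent-only cultures at each time, extract them together, and run equal amounts of RNA on a northern blot with a loading control.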